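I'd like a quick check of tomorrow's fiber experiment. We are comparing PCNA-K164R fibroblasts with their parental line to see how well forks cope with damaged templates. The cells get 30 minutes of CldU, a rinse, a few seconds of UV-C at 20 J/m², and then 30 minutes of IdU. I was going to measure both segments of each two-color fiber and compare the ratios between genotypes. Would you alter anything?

Your schedule is right as it stands. A wait of about three hours before IdU is useful with drugs such as illudin S, which need activation and whose effect builds after washout. You are using UV-C, so the photoproducts are already there when the lamp goes off. A gap would only cost you the link between the two segments.

Add IdU directly after irradiation, calculate IdU length divided by CldU length for each continuous fiber, and include mock-irradiated dishes of both lines. A larger drop in the mutant indicates poorer progression through damage.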